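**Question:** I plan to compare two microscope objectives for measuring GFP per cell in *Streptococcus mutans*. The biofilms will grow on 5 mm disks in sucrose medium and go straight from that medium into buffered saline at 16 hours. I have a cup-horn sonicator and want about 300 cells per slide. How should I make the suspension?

**Best answer:** You'll be taking each object for an individual, and unresolved groups make objects too few and too bright. Fish surveys have a similar difficulty, probably because spotters record several distant schools as one large sighting.

With this organism, that risk arises when stressors such as caffeine or xylitol toughen the biofilm, apparently through a matrix-binding lectin. Dispersal must then be calibrated on the most resistant treatment. Your biofilms, however, go directly from growth to harvest, and untreated ones break up with ordinary sonication.

Put each disk in 750 µl of saline, keep it ice-cold, and use the usual four ten-second cycles or your instrument's equivalent. Expect single cells and pairs, ready to mount.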